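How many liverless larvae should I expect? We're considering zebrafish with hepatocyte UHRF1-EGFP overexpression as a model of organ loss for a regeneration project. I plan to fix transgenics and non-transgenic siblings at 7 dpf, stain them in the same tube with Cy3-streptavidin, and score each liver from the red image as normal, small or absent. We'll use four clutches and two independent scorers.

Most people would worry about a bad staining run producing blanks, but siblings in the same tube will expose that.

What they can't test is your inference that no signal means no object, when the experiment changes the object's physiology. Suppressed cells may simply offer a stain less to bind. Something similar misleads people studying fungal spores on airway cells. Spores that fail to take up an external dye are assumed to be inside the cells, yet many are outside and merely dim, probably because their germination has stalled.

Your stain binds biotin belonging to the hepatocytes, and UHRF1 is what changes their state. These livers stain at 5 dpf but lose the signal by 7, while sibling livers keep it. Loss of hepatocyte functions is the likely explanation, though it's unproven. Expect many, possibly all, transgenics to score as absent, with both scorers agreeing. You could end up studying regeneration of an organ that never disappeared.

Streptavidin alone can't compare these groups at that age, so image EGFP as well, after confirming that it survives your processing. Score a green liver without red as "present, unstained", and examine apparent absences in sections, since the transgene could be silenced. For the size categories, first outline 5 dpf transgenic left lobes separately in each channel. If the area ratio and its confidence interval sit close to one, size your transgenics from EGFP and their siblings from streptavidin.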